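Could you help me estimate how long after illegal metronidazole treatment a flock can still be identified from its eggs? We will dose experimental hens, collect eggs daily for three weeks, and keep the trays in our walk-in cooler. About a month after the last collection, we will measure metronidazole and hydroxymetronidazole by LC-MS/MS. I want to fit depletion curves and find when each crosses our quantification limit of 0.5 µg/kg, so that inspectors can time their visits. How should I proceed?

Change the storage before thinking about curves. Expect a month at 4 °C to cut metronidazole by around 60% and hydroxymetronidazole by around 75%. Your curves would cross the limit too early, and unequal storage times would distort their slopes. Deuterated standards added at extraction cannot repair either error.

Homogenise each day's eggs individually, assay a portion, and freeze single-use aliquots at −20 °C immediately. Both compounds keep for a month that way, so run batches within that time or verify longer storage.

If you must refrigerate, plan for what remains. An egg laid at your threshold would contain about 0.5 × 0.40 = 0.20 µg/kg of parent or 0.5 × 0.25 = 0.125 µg/kg of metabolite a month later. You would need solid-phase extraction with concentration, and validated, matrix-matched calibration from below those levels to above your starting concentrations.

These factors are too uncertain to reconstruct your curves. Check retention early by measuring stored replicates against fresh standards and dividing by their initial values. Record storage conditions, and estimate your inspection window from fresh or promptly frozen eggs.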